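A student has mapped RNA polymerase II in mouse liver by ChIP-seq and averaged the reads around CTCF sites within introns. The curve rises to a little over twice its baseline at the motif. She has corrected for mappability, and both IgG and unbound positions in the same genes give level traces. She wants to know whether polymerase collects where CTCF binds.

CTCF sites are unusually accessible, so input alone can rise two- to threefold despite her safeguards. Reads scale as depth × chromatin recovery × immunoprecipitation enrichment. Matched input lacks the last factor, so ChIP/input cancels recovery. Dividing again cancels depth: R = (ChIP/input at CTCF sites)/(ChIP/input at unbound positions).

She should sequence input and apply Fisher's exact test to those four counts. R near one means no detectable enrichment. Higher values indicate occupancy only after she excludes an input dip and confirms polymerase independently, for example by GRO-seq.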